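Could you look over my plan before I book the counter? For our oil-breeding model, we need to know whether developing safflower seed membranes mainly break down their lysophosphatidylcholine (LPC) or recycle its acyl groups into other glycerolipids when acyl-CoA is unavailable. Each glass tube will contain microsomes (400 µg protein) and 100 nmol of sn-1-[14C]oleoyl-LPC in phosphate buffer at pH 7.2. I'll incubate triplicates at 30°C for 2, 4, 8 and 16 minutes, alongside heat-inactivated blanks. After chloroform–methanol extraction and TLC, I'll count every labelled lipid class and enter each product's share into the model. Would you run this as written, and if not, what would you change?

The counter reports where labelled oleate ends up after LPC is added. The model needs the fate of the membrane's own LPC. The chemical link is sound: hydrolysis gives labelled free fatty acid, while transfer gives labelled phosphatidylcholine or other glycerolipids. Without added ATP and CoA, little released fatty acid should be reactivated, and heated blanks cover nonenzymatic conversion. Phosphatidylcholine made from two LPC molecules carries two labels, but counts remain appropriate for shares of acyl groups.

The weaker link is the dose. Microsomes containing 400 µg of protein plausibly hold a few hundred nanomoles of phospholipid. Adding 100 nmol of LPC therefore makes it roughly a fifth to a third of the total, against a native level of a few percent at most. Oleoyl-LPC partitions strongly into membranes, so ordinary changes in buffer volume would not remove this excess.

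That would matter little if both routes responded equally, but there is no reason to assume they do. Hydrolysis uses one LPC and water, whereas transacylation can use LPC as both donor and acceptor. Abundant LPC may therefore favour recycling, while its detergent action may inhibit either enzyme. Even the identity of the dominant route could change. Triplicates and linear time courses would not reveal this, because every tube starts at the same load.

About 2 nmol would keep the addition near one percent of membrane phospholipid. At a typical 50 mCi/mmol, that supplies roughly 220,000 dpm, ample for minor products. The smaller pool may be consumed quickly, so sampling should start earlier.

Reduce the LPC to about 2 nmol per tube, undiluted with unlabelled carrier, and sample at 0.5, 1, 2 and 4 minutes, taking shares from the early linear portion. Keep everything else. Distortion at 100 nmol is an unproven but substantial risk, and the tracer dose is very likely to represent native partitioning better.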